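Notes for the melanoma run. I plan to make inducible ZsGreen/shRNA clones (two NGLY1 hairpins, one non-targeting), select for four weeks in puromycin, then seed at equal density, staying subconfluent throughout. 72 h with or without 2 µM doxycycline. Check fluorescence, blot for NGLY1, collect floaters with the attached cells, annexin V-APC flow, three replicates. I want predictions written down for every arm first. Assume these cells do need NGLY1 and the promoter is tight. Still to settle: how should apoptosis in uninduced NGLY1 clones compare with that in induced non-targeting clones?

Let's write down what each arm contains. With a tight promoter, uninduced NGLY1 clones make essentially no hairpin and keep their NGLY1. Induced non-targeting clones also keep their NGLY1, but experience doxycycline, ZsGreen and a hairpin. Neither has lost the protein that the cells need.

Could those extra burdens kill cells anyway? Our 2 µM doxycycline is roughly 1 µg/ml, a routine induction dose. It can dampen mitochondrial translation and slow growth a little, but substantial apoptosis generally takes considerably more. Three days of ZsGreen and hairpin expression is also usually tolerated. To spoil the experiment, these effects would have to approach the killing from knockdown, whereas we would roughly expect a few percentage points at most. We also measure them directly by comparing non-targeting clones with and without doxycycline.

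Next we ask what else could give the signal. Annexin V binds exposed phosphatidylserine, including that in cells damaged during detachment. Both arms share that handling, subconfluence limits crowding deaths, and collecting floaters keeps us from discarding dead cells. Only the induced arm is bright green, but APC is excited by the red laser, so ZsGreen should contribute almost nothing. We should avoid gating on green cells, since dying cells can lose the protein.

If NGLY1 loss did nothing, we would see all six arms near baseline, with any doxycycline effect shared across the three constructs.

So we predict that uninduced NGLY1 clones and induced non-targeting clones will show similarly low apoptosis, roughly 5–10% annexin-positive depending on the line and harvest, with small differences between clones. Uninduced non-targeting clones should sit there too. Only the two induced NGLY1 arms should show loss of the band on the blot and a clear rise in apoptosis.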